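Read hastily, a mass spectrometry search seems to list all the peptides crosslinked to RNA. It actually finds only those bearing RNA remnants that the analyst specified. A list allowing one phosphate per nucleotide can miss the commonest remnant, which carries two, possibly through breakdown of a larger piece.

Short-read alignment has a comparable blind spot. When the introns of an extra gene copy have diverged too far from the reference, their reads fail to align, and a complete duplicate appears intronless. In both cases, an unexpected form is recorded as nothing at all.

Exercise

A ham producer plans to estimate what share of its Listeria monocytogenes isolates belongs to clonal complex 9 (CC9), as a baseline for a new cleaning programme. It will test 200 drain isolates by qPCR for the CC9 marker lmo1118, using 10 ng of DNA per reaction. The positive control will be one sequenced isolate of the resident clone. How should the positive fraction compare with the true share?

Solution

A total is being measured through a single identifying feature, so variants without it go uncounted. The primers correspond to the remnant list or the reference sequence, and the control vouches only for isolates like itself. Provided that wrong-CC signals are rejected, any error should be an underestimate. Its size cannot be deduced: it may be negligible, or approach a third in an affected clone.

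The particular fact needed is that lmo1118 can be absent from isolates almost identical to ones that carry it. A negative should therefore count as non-CC9 only once it has another identity. Using known isolates at 10 ng, place each assay's cycle threshold cutoff just above the early cluster of true positives. Test negatives for the site's other CCs, commonest first, and treat intermediate signals as unassigned. Confirm the species of unassigned isolates and sequence them. With P marker positives, U unassigned isolates, and a fraction f of those sequenced proving to be CC9, report the share as (P + Uf)/200.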